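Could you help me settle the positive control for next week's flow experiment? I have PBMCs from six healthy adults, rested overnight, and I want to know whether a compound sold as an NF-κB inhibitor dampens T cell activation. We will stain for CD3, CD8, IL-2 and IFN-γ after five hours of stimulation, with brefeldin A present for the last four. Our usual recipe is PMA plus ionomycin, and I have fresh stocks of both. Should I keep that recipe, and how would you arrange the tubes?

Keep PMA plus ionomycin. Ionomycin becomes dispensable when you measure IκBα loss or p65 phosphorylation at 30 minutes, because PMA alone triggers those events in essentially all T cells. You are measuring cytokine production at five hours. That also depends on calcium signaling through calcineurin and NFAT, so your usual combination is right.

1. Resuspend the rested cells in warm complete medium at 1 to 2 million per mL, allowing about a million per tube.
2. For every donor, prepare an unstimulated tube, a compound-only tube, a stimulated tube without compound, and stimulated tubes covering your dose range. Match the DMSO concentration throughout.
3. Preincubate with compound or vehicle for a fixed interval. An hour is a reasonable starting point.
4. Add 50 ng/mL PMA and 1 µg/mL ionomycin to the stimulated tubes, or use your own titrated doses. Incubate at 37°C in 5% CO2.
5. After one hour, add brefeldin A to all tubes at the supplier's recommended concentration, and continue for four hours.
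6. Wash, then apply a fixable viability dye and your surface antibodies. The dye matters because a toxic compound can look like an inhibitor.
7. Fix with formaldehyde, permeabilize in saponin buffer, and stain for both cytokines. Wash in the same buffer before resuspending for acquisition.
8. Gate live, single CD3-positive cells and divide them by CD8. Set cytokine boundaries using the unstimulated and fluorescence-minus-one controls.
9. Subtract the matching unstimulated background, then compare each dose with that donor's stimulated, compound-free tube.

Expect a clear cytokine-positive population alongside negative cells. Naive T cells, for example, make little IFN-γ even when stimulation works well. A dose-dependent fall with preserved viability supports suppression of cytokine production, although it does not by itself identify NF-κB as the compound's target.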